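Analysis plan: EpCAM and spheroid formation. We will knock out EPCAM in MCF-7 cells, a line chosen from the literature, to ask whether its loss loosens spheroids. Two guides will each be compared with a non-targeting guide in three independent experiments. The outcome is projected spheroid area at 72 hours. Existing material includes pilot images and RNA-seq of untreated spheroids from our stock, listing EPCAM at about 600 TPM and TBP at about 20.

The study will proceed in MCF-7 as designed. Choosing a line by precedent becomes a problem when the target is barely transcribed there, leaving editing with little to remove. Untreated samples from unrelated RNA-seq studies normally screen for that. Here, our own spheroids already express EPCAM far above TBP, so a public search would not alter the decision. We will confirm protein loss and compare mean area for each guide with its control, treating the experiment as the replicate. Attributing a change to EpCAM will require agreement between guides and rescue.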